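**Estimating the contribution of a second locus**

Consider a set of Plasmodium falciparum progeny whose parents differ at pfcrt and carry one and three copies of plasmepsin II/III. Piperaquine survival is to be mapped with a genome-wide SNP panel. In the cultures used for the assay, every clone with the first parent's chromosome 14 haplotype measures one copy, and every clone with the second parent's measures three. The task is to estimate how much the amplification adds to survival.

Flanking markers understate a dosage effect when progeny inherit them without the parental number of repeats, as often happens at plasmepsin II/III. In this example, however, the assayed cultures have identical counts within each haplotype, and the haplotypes differ by two copies. The marker therefore carries all the dosage information, and substituting counts would give the same fit. Run the standard scan with pfcrt and its interaction with the tested marker in the model. Report the flanking marker's effect in each pfcrt background, with its confidence interval, as the estimate for two additional copies.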